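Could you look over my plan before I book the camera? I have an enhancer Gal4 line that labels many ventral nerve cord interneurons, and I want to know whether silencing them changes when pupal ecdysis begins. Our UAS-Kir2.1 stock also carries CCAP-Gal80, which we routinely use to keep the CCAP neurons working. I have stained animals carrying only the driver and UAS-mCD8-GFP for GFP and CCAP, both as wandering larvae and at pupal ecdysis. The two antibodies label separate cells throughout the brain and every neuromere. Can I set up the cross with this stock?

Yes, use the stock you have.

The choice of Gal80 becomes important when the driver is active in the neurons you need to spare. Each of those cells must then make enough Gal80 to block its Gal4, and a matching promoter name is no guarantee. MIP-Gal4 is such a driver. It stays partly active despite CCAP-Gal80 in the neurons of abdominal neuromeres 1–4 that start ecdysis, so a line based on their co-expressed bursicon genes is preferable.

Your staining, done without any Gal80, puts the driver and CCAP in different cells, both before and during the stage of interest. There is no detectable Gal4 activity in the CCAP neurons to suppress. Rebuilding the stock with Burs-Gal80 or Pburs-Gal80 would gain you nothing.

Here is how I would run it.

1. Cross the driver to your stock, and select offspring carrying all three transgenes.
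2. Cross each parent separately to your background strain for controls. If you have the same Kir2.1 insertion without Gal80, cross that to the driver as the customary comparison. I would expect it to behave like your experimental group.
3. Rear everything at the same temperature and density, and collect white prepupae so that the animals are matched in age.
4. Film the genotypes side by side, starting before pre-ecdysis and continuing long enough to catch delays of over an hour.
5. With the genotypes concealed, subtract the time of pre-ecdysis onset from the time of ecdysis onset for each animal. Report animals that never switch as well.
6. Compare the experimental group with both parental controls.

If the timing differs from both, you can attribute the change to silencing cells in your driver pattern. They might act through the CCAP neurons, but you have no reason to suspect Kir2.1 expression within the CCAP neurons themselves.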